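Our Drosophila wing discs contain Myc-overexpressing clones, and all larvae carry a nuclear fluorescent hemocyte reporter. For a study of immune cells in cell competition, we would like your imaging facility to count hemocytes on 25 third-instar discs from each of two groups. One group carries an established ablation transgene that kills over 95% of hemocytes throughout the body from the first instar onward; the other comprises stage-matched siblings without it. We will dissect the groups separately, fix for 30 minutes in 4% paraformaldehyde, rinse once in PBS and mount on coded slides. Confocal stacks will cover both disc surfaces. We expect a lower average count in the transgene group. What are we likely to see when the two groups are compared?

So we're counting hemocytes on discs from larvae that have lost over 95% of them, against siblings that have the usual number. For the counts to come out similar, something would have to either preserve hemocytes on the ablated discs or remove them from the controls.

Could the discs hold a protected population? The ablation acts throughout the body and starts in the first instar, so there's no obvious refuge or earlier window for settling in. The Myc clones might attract survivors, but both groups have those clones, and the survivors would need to be recruited about twenty times as efficiently to close the gap. That could soften the difference, but I wouldn't expect it to erase it.

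Then there's handling. Hemocytes sit on the disc surface, so some could wash away, while others could stick on from the hemolymph during dissection. Dissecting separately keeps control cells from landing on ablated discs. Any pickup from a larva's own hemolymph would favour the controls, so it could enlarge the difference without reversing it. And fixation followed by one rinse is gentle and the same for both, so I'd expect attached cells largely to stay put.

Can we see them equally well in both groups? Both carry the reporter, nuclei let us separate clustered cells, and the stacks cover both surfaces. Fluorescent remains of dead hemocytes might add a few false counts in the ablated group, but with killing under way for days, that population has had little chance to build up. Stage matching deals with any developmental delay, and the slides are coded.

That leaves scatter. Control discs may carry only a modest and patchy number of hemocytes, so some individual counts could overlap. Still, even an average of two per disc gives about fifty cells across 25 discs, against a handful if depletion is roughly proportional.

I'd expect a clearly lower average in the transgene group, with many discs at or near zero, though not necessarily an exact 95% drop. Go ahead as planned.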